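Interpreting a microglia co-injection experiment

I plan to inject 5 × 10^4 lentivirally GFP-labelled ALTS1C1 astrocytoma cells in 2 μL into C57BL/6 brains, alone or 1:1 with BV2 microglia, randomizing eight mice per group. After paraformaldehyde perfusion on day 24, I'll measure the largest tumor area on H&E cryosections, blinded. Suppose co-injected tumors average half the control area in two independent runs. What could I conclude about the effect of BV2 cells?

Let's put the two arms side by side. We have 5 × 10^4 astrocytoma cells in each, with another 5 × 10^4 BV2 cells in one, keeping the volume at 2 μL. For similarly shaped tumors, half the largest area means roughly a third of the volume, so we have a substantial effect that appeared twice.

Could GFP be responsible? It can burden cells and act as a foreign antigen, but both arms receive the same labelled population, so any common cost is already in our control. To create the difference, GFP would have to matter much more when BV2 cells are present, enough to remove about two thirds of the tumor. We can imagine BV2 boosting an anti-GFP response, but GFP is only weakly immunogenic in C57BL/6 mice, making that an unlikely main explanation.

Next we ask what H&E measures. BV2 cells proliferate, and any that persist could be counted as tumor. That would add area to the co-injected arm, so it would tend to hide suppression and cannot readily explain smaller lesions.

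Then we ask how far BV2 stands for microglia. The line has a C57BL/6 origin, but it was immortalized with a v-raf/v-myc retrovirus, and it could provoke local inflammation or immunity that resident microglia would not. That could be a large part of the mechanism, although it would still be an effect of adding BV2 cells, which is what we asked about.

We can therefore conclude that co-injecting BV2 cells at 1:1 reduces day-24 tumor size in this GFP-labelled ALTS1C1 model, roughly halving the largest cross-section. We cannot yet distinguish poorer engraftment from slower growth, or direct action from a recruited host response. Extending the claim to microglia generally would need primary microglia and an unrelated cell control.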